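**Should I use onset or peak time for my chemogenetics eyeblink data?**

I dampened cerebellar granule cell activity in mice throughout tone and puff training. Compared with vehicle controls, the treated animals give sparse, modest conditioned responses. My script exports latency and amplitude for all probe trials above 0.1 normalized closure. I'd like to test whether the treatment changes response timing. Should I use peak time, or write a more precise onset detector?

Neither choice is sufficient. Slight spontaneous movements cross 0.1 at arbitrary moments and account for more of the detections when conditioning is poor. They contaminate both measures, however precisely you time them.

Analyze both, with per-trial amplitude as a covariate from the start: `latency ~ treatment + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`. Avoid centering it by animal or treatment. Make an amplitude-versus-latency scatterplot to spot the untimed movements and verify that both groups cover common sizes. Publish the estimates with and without the covariate. If the effect fades, weaker learning may explain it, although that doesn't establish normal timing.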